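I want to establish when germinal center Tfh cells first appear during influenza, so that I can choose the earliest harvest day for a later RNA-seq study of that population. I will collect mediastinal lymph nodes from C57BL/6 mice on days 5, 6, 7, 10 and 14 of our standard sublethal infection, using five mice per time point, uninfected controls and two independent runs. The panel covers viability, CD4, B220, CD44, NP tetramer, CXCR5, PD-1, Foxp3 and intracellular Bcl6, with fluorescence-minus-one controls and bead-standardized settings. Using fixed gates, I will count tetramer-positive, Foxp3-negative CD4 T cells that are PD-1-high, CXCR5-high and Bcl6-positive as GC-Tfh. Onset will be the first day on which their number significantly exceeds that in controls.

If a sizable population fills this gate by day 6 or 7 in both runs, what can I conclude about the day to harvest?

CXCR5, PD-1 and Bcl6 all rise in activated T cells at the border of the follicle, before those cells enter a germinal center and even before one exists. On day 6 or 7, precursors could therefore fill my gate, although results differ between labs on whether cells become PD-1-high and CXCR5-high before germinal centers form. Bead standardization and fluorescence-minus-one controls make drift and spillover unlikely explanations, but they say nothing about location, and a second run would reproduce the same ambiguity.

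The tetramer adds a wrinkle. It gives me antigen specificity, but it also makes the uninfected baseline almost zero, because naive mice have so few NP-specific cells. My first significant day could simply mark when clonal expansion becomes detectable. Excluding Foxp3-positive cells deals with follicular regulatory cells, and B220 should remove B cell conjugates that contribute borrowed CXCR5 and Bcl6. Neither removes the precursors.

Staining for Bcl6 and Foxp3 also means fixing and permeabilizing, which compromises RNA for ordinary sequencing. My eventual live sort will rest on surface markers, so it will be no better at separating the stages. The harvest day has to do that work. If I choose too early, I risk getting a clean, reproducible precursor transcriptome and calling it GC-Tfh.

A full gate by day 6 or 7 would make me confident that NP-specific cells with a Tfh phenotype have appeared. It would not yet justify harvesting. Early germinal centers are possible by then, but I expect established ones nearer day 10, and I am only moderately sure of that timing in our infection. Adding germinal center B cell markers to the flow panel would help, but those also appear before the structure matures and would not locate the T cells.

I will keep the time course and add mice for node sections on days 6, 7, 10 and 14, staining for IgD, Bcl6, CD35, CD4 and PD-1. I will harvest on the earliest day when, in both runs, the gate holds enough cells to sort and most mice show PD-1-bright CD4 cells inside organized, IgD-negative, Bcl6-positive germinal centers. If that is day 10, I will wait until day 10.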